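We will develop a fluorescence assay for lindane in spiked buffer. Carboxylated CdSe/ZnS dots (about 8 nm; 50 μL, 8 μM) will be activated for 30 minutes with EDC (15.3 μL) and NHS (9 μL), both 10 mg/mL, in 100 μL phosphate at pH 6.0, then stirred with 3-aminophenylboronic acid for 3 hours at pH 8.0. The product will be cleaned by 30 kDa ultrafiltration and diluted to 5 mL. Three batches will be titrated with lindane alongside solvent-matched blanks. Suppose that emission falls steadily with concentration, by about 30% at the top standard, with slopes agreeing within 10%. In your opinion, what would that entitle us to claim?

Consider what a dot experiences during preparation. It first spends 30 minutes at pH 6.0 with roughly 0.8 μmol each of EDC and NHS, about 2,000 of each per dot for 0.4 nmol of dots. Its carboxyl groups become active esters, which then react with the amine or hydrolyse during three hours at pH 8.0. The 30 kDa membrane retains an 8 nm particle while passing small reagents, and the dot ends up at 80 nM at most.

Could this treatment etch it or disrupt its lattice? That would generally require stronger acid, oxidants or aggressive metal-binding reagents, whereas these mild conditions act on the outer coating, with ZnS shielding the core. Temporary loss of surface charge may cause some aggregation and dimming. To undermine the result, however, the damage would have to leave too little emission to measure or vary widely between batches. A steady 30% decline with slopes agreeing within 10% argues against both, and damage completed before titration is already included in the starting intensity.

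During titration, the dot also meets solvent, dilution and illumination, any of which might dim it. These would need to cause much of the 30% fall in the lindane samples alone. Dots in the parallel solvent-matched blanks experience the same conditions, so a decline relative to those blanks is reasonably attributed to lindane. Lindane itself arrives only after cleanup and never encounters the coupling conditions.

The result would support the claim that these dots give a concentration-dependent fluorescence decrease with lindane in spiked buffer, reaching about 30% at the top standard and reproducible across three batches. That is a sound basis for calibration over the tested range. It would not yet establish selectivity, performance in real samples or recognition by the boronic acid, since lindane has no diol for it to bind.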